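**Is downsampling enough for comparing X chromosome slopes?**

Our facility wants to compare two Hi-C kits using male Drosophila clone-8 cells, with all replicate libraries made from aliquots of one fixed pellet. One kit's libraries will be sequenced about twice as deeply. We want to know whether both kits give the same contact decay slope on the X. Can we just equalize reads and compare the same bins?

Yes. Equal coverage falls short when you compare the unpaired male X with paired chromosomes and want to explain its slower decay, since pairing and dosage compensation then differ together. Your libraries come from one pellet, so pairing, compensation and chromatin state are identical on both sides.

Downsample the raw reads to equal X coverage, balance the maps identically, and fit log median signal against log separation over 50–375 kb. If the slopes agree within replicate variation, use either kit. If they differ, attribute that to the preparation and keep to one kit throughout your project.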